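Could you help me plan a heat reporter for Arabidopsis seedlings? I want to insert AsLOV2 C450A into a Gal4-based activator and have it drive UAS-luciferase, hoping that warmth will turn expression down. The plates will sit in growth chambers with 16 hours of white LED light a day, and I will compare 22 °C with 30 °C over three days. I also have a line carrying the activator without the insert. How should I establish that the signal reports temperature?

First find out whether the chamber lights affect your hybrid. In E. coli, AraC with the same C450A insert switches off under 16 hours of continuous blue light at only about 6 W/m², probably because long exposure pushes the domain into its lit state even without the cysteine. Gal4 in a plant under white LEDs may behave differently. If it does respond, though, your two-chamber comparison could start with the reporter already off, and you would discard a good heat sensor.

1. Sow the hybrid and insert-free lines on replicate plates, and raise them together to the same stage.
2. At 22 °C, leave half the plates of each line uncovered and wrap the rest in foil. Keep them on the same shelf, and check the agar temperature in both sets.
3. Run all three days at the intensity and day length you intend to use. An hour's trial cannot tell you what a long day does.
4. Assay every plate at the same time of day, with identical luciferin treatment, unwrapping just before measurement.
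5. Calculate the uncovered-to-wrapped signal ratio for each line. Darkness itself changes seedling growth and metabolism, so the insert-free ratio shows how much change to expect without the LOV domain.
6. If light changes the hybrid but not the insert-free line, treat the hybrid as responsive to your lighting. If both change, look for an additional effect in the hybrid.
7. Compare 22 °C with 30 °C using wrapped plates of both lines. Dark incubation with brief handling is a practical way to ask about temperature alone, and the wrapped 22 °C hybrid supplies your dark reference.

Start with the wrapped and uncovered plates, and move the heat assay into lit chambers only if the hybrid shows no light response of its own over the full three days.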